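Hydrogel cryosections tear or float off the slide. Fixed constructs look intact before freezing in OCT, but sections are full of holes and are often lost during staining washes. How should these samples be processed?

The likeliest cause of the holes is ice crystal damage, compounded by poor OCT infiltration. Hydrogels also grip glass weakly, so fix both:

1. After fixation, wash in PBS and trim to 2 to 3 mm thick.
2. Soak in 15% sucrose for a few hours, then 30% overnight at 4°C.
3. Move to equal parts 30% sucrose and OCT for four hours, then pure OCT overnight. This matters most, since sucrose alone often fails with gels.
4. Freeze in fresh OCT using isopentane chilled with dry ice.
5. Cut at 14 to 20 µm and about −20°C with a new blade. Go warmer if sections shatter, colder if they smear.
6. Collect on charged slides and dry for one to two hours. If sections still lift, use chrome alum gelatin slides.
7. Stain flat inside a hydrophobic barrier, pipette washes gently, and avoid boiling retrieval.

Try one construct first and inspect a section before washing. A honeycomb suggests ice, separation at the gel edge suggests poor infiltration, and straight scores implicate the blade. Existing ice damage won't reverse.

If sections still fail, cut 100 to 200 µm vibratome slices in agarose and stain them floating, or image thin constructs whole by confocal. Paraffin suits routine histology, though it shrinks gels.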